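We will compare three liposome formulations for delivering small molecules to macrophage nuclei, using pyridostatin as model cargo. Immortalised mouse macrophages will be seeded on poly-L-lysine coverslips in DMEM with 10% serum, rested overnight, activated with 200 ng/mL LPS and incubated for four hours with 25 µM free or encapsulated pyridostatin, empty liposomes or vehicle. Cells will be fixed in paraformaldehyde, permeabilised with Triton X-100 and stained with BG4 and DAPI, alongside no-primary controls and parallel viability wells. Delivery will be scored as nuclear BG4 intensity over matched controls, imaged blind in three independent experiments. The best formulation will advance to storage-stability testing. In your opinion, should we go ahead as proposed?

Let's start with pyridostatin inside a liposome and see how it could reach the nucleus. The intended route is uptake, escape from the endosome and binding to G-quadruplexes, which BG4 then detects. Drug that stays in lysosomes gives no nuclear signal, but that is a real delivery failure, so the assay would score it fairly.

Does drug that reaches the nucleus always give a signal, though? We are assuming so for cells that have all received LPS, which reshapes the transcription that helps quadruplexes form. Matched controls correct a shifted baseline, but could not restore a lost response.

Principles alone do not say whether it would be lost. Limited experimental evidence suggests that it can be: pyridostatin raises nuclear BG4 in resting macrophages, yet LPS given beforehand or alongside can abolish the rise. The mechanism is unknown and may not extend to every line. Here it could make our best carrier indistinguishable from an empty one.

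We should compare the formulations in unstimulated cells, at the planned 25 µM for four hours. One extra pair of coverslips, free drug and vehicle with LPS, will show whether activation masks the response in our line.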